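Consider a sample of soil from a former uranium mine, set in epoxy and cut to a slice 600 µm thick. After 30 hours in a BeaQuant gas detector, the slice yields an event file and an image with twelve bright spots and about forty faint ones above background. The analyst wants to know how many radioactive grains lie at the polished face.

A long-lived radioactive grain emits at a steady rate, whereas false hotspots usually change with time. Therefore, split each spot's timestamps into about 25 equal time bins and plot the fraction of its counts in each. Grains stay flat within counting noise, air pockets tend to rise for hours and then plateau, and dust or electronic discharges tend to fade. Count the steady spots, leaving those with few events unresolved. Counting everything risks an overestimate, because sections thicker than about 100 µm can hold pockets that mimic weak grains, move with the sample, and cannot be reliably distinguished by their spectra.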